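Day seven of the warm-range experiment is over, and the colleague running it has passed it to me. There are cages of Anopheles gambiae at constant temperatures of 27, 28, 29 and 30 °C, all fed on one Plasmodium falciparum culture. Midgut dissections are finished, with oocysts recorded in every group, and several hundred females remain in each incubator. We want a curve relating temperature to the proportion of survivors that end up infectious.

Those remaining females matter, because the midguts only tell me about establishment. Our temperatures straddle the point where a second loss appears. In moderate warmth, practically all oocyst carriers acquire gland sporozoites, but beyond 28 °C that share drops sharply, probably to around 15% at 30 °C. The hot end is poorly replicated, so I want our own estimate.

Starting tomorrow, I will dissect glands from 30 females per incubator daily, raising that to 50 in the two hottest, until prevalence stops climbing. A low value that keeps rising means delay, while a low value that stays flat means infections have failed.

I will fit midguts and glands together, treating gland positives as binomial with probability O × C × F(t). O is oocyst prevalence, C is conversion to gland infection, and F(t) rises from zero to one as successful infections mature. Each temperature gets its own C before I attempt any smoothing.

The curve to report is O × C. As a check, each fitted C should resemble plateau gland prevalence divided by O.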